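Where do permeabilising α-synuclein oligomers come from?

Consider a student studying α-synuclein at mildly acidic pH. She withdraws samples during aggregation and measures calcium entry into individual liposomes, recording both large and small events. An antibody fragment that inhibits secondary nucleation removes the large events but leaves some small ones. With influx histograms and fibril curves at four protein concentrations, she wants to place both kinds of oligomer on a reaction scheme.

An activity assay cannot by itself distinguish an oligomer that never formed from one that was neutralised. The vanished population could therefore be primary, and the partly surviving one secondary. Suppression beyond what the slowed kinetics predict should raise this suspicion.

First resolve the populations. Take normalised reference histograms A and B where each dominates, and fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event. Compare the counts a and b with fibril mass. A substantial rise before fibrils accumulate suggests primary nucleation, whereas a rise alongside them suggests secondary nucleation.

Next, remove most of the lag with about 2% seeds, which should favour the secondary product. A chemically unrelated secondary-nucleation inhibitor should selectively reduce that same population when reactions are compared at their own half-times. Finally, add the antibody fragment to preformed aggregates to see whether it silences either population directly.

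This reasoning was developed for recombinant Aβ42 and needs these checks in α-synuclein. Until they agree, the student can report lost activity, but its origin remains unresolved.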